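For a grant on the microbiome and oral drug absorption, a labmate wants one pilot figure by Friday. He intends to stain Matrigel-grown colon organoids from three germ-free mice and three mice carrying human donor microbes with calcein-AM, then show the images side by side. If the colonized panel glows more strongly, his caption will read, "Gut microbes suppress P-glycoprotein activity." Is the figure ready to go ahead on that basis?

Keep the images and change the caption. Expect the colonized organoids to look brighter, but colonized mouse colon has more P-glycoprotein, and neither observation establishes how hard the organoids pump. Esterases must unlock this dye, so faster hydrolysis could be responsible for the glow. Matrigel organoids also usually point their pumps into an enclosed lumen, so greater efflux need not dim them. If the panels look as expected, he should write, "Colonized organoids appear brighter after calcein-AM loading. These images cannot distinguish hydrolysis from efflux, and the difference in P-glycoprotein activity is unknown."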